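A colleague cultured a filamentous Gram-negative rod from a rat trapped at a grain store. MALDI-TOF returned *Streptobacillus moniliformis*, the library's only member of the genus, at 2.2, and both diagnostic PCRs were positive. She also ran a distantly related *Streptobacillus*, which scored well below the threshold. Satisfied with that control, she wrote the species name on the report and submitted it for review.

The report should read "*Streptobacillus* sp." Her control shows only that a distant relative fails. A close one missing from the library can still exceed 2.0 and amplify in both PCRs, because it shares peaks and primer sites.

She should sequence nearly all of 16S, plus *groEL*, *recA* and *gyrB*, and restore the name only if the isolate clusters within *S. moniliformis*. Average nucleotide identity resolves borderline cases at 95–96%. Evidence is limited and varies between laboratories, so she should also test our library with a confirmed nearest relative.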